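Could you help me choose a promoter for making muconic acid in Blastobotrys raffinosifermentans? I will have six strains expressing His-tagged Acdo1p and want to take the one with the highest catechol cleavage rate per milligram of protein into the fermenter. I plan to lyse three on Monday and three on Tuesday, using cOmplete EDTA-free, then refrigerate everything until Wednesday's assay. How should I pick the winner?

Change the schedule before ranking anything. Acdo1p lysate loses about half its activity in a day at 4°C, so Monday's strains would be penalized simply for waiting longer. The cocktail can also erase more than 90% of the rate, and freezing in liquid nitrogen would destroy it altogether.

Stagger the cultures, lyse each one cold near pH 7.5 without cocktail or EDTA, and read it straight away at 260 nm. Subtract the empty-vector rate, normalize to protein, and take the promoter that leads in those fresh measurements to the fermenter.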